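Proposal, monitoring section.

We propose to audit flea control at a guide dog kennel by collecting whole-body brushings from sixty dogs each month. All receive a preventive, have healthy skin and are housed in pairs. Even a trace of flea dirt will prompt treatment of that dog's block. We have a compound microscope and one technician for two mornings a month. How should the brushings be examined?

Review. Successful control would leave very little to find, so the method must work when the target is a tiny minority of the material collected. In that position, a search for intact pieces can do worse than a test that lets them bleed colour into a blank background, probably because a patch is harder to overlook than a grain.

Your protected dogs are likely to yield one or two particles of flea faeces, if any, amid plenty of scurf. Should you rely on the microscope simply because you have one, the audit would flatter the preventive programme and leave some affected blocks untreated.

Please specify a wet-paper test as well, since it picks up more of these faint cases in dogs than microscopy does. Remove the hair and split the dry debris equally. Spread one portion on white blotting paper, apply three drops of water, allow ten minutes' drying, and tap the back before reading for reddish halos. During the wait, scan the second portion in liquid paraffin at ×40. Each method catches some dogs that the other misses, so treat the block on a positive from either. If staffing allows only one, keep the paper.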